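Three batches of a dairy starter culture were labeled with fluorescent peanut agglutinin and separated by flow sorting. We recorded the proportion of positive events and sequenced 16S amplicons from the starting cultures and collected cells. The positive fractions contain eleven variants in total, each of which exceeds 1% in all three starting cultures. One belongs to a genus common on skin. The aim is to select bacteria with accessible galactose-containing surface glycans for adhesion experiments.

The natural first move is to filter on input abundance and rank by enrichment, and that is what we will do. Such filtering costs candidates when a taxon goes undetected before sorting yet keeps appearing among the positive cells. All eleven variants here are readily measured beforehand, so the filter removes none and there is nothing to recover.

For each batch, we will multiply the positive event proportion by the variant's relative abundance among positive cells, then divide by its starting relative abundance. Variants will be ordered by the mean of their three estimates. We will inspect agreement among batches and confirm that scores do not simply follow starting abundance. The skin-associated variant will be scored like the others.

We will isolate the highest-ranking organisms and match them to their variants. Each will be examined by flow cytometry over a lectin dilution series that includes the sorting concentration, with unstained cells as the baseline. Isolates whose fluorescence drops with competing galactose will proceed to the adhesion experiments. Staining that resists competition will count as nonspecific.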